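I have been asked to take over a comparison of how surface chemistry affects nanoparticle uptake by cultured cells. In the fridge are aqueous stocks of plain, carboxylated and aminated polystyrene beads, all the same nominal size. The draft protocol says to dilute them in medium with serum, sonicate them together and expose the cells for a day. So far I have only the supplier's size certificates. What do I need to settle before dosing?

I need the cells to meet equally well-dispersed beads, since clumps change delivery and uptake and could pass for a surface effect. Identical handling won't guarantee that. Sonication that suits plain and carboxylated beads can itself aggregate aminated ones in serum-containing medium. I could easily blame their loss of charge, but with vortexing alone they can start out mostly single even near zero zeta potential.

First I'll check the stocks in water by dynamic light scattering. A polydispersity index (PDI) under about 0.08 means little needs breaking up.

Then comes the essential check. I'll split each dilution in medium, vortex half, sonicate half, and read both immediately beside blank medium. If only the sonicated half broadens, I'll drop sonication for that bead. I want the gentlest handling that repeatedly gives one main peak near bead size and a PDI around 0.2 or less, confirmed by electron microscopy. The evidence is narrow, so my own tubes must decide.

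I'll prepare aminated beads last and remeasure at 24 hours, because even vortexed ones gradually cluster.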